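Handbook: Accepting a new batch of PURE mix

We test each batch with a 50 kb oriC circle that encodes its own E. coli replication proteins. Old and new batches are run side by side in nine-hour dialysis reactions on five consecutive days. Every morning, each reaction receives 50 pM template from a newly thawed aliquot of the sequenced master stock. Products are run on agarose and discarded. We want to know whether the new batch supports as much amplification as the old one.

Run the ordinary bulk assay and compare the yields directly. Smaller circles become a threat when products seed further reactions. They probably form by breakage and religation, then gain ground over successive rounds by copying faster with shared proteins. In a short series of that kind, 8% (w/v) dextran 200,000 is worth trying before droplets. Here, every reaction starts from master stock, so nothing formed on Monday can reach Tuesday's tube.

1. Keep the usual recipe for both batches, because the test should reflect how the mix will be used.
2. Dilute a sample fivefold into replication buffer containing supercoiling and repair enzymes and RNase A. Incubate it for 15 minutes at 37°C so that unfinished molecules can be completed.
3. Measure the full-length supercoiled band on 0.5% agarose against a dilution series, since total DNA includes incomplete products.
4. Divide output by input, and calculate the ratio of new batch to old for each day. Pairing allows for daily variation.
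5. Accept the batch if these ratios meet the lab's normal tolerance.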